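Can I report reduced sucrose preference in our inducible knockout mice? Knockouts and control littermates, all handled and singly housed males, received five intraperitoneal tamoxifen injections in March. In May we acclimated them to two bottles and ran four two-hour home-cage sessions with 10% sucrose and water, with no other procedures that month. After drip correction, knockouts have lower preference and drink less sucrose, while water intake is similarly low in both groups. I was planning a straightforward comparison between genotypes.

Go ahead with the genotype comparison. Calculate 100 × sucrose / (sucrose + water) from the corrected volumes, average the four sessions for each mouse, and compare groups with a test suited to the distribution, accounting for litter where appropriate. Report the effect size and confidence interval, and show both fluid volumes.

Injections become a concern when an unfamiliar one comes immediately before a short session. Mice can then drink more water, even after saline, and their preference falls with little change in sucrose intake. That design calls for daily vehicle injections until water drinking on injected days returns to normal.

Your injections ended in March, and the mice were tested undisturbed in May. There was no injection before any session, and the difference lies in the sucrose bottle. Adding saline habituation would therefore serve no purpose.

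If the comparison supports it, report reduced sucrose intake and preference in the knockouts. As with any sucrose test, interpreting that as reduced reward also depends on whether the gene affects taste or appetite.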